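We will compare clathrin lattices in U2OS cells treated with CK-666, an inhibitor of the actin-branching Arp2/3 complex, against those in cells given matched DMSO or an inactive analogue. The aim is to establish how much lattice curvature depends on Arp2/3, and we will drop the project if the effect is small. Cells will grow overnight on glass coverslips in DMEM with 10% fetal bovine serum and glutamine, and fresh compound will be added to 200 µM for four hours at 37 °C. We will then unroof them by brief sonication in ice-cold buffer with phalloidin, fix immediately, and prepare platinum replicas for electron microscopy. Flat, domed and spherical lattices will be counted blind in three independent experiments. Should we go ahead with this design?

A small effect would end this project, so I need to know whether one could appear even if curvature depends heavily on Arp2/3. Unroofing might tear away some spherical lattices, but all groups share that loss, and an accumulation of flat ones should remain visible. CK-666 is reversible, but ice-cold buffer and immediate fixation leave little opportunity for branches to regrow. Neither step worries me much.

The dose looks generous, since half-maximal inhibition of purified complex takes roughly 4 to 20 µM. Could serum soak it up? Ten percent serum supplies about 40 µM albumin, so even two filled sites per molecule would leave 120 µM free. Binding alone would not abolish inhibition, but simple occupancy at that concentration leaves about 3 to 14 percent of the complex uninhibited.

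That remainder matters because serum also contains growth factors and lysophosphatidic acid, which stimulate actin assembly and lattice turnover. CK-666 works by stabilising inactive Arp2/3, while serum signalling keeps driving its activators. Branching is autocatalytic, with each new filament providing sites for more, and suppressing it frees monomers for whatever nucleation remains. Cells treated in their growth medium could therefore retain enough branched actin at lattice edges to bend them. Neither DMSO nor the inactive analogue would reveal this, and blind counts of lattice shape cannot distinguish incomplete inhibition from true independence. I cannot be sure that serum will mask the effect, but I think the risk is substantial for a decision this final.

I would go ahead only with two changes. Give the four-hour treatment in serum-free DMEM, including both controls, since serum withdrawal can itself alter lattices. Then score branched actin beside the lattices in the same replicas, where it should already be visible. A small shift in curvature would justify dropping the project only if those branches have largely disappeared.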